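A few rounded cells may be all that a mild Newcastle disease vaccine vector produces in some cell lines. Someone scoring wells by visible destruction will call those infected cultures clean, and report too little vector. The general fault lies in counting an event by an optional consequence.

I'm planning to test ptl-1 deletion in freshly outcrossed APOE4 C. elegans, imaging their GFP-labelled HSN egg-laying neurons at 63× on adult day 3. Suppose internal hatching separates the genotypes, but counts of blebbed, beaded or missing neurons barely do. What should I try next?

I too would be relying on a conspicuous outcome that needn't follow, which turns quieter positives into negatives. An injured but unbroken HSN is my healthy-looking infected well, and I might wrongly decide that the dysfunction has no structural counterpart. Why classical signs track it only sometimes is unknown.

Next I should score the proximal axon's route. Kinks, hooks and extra length are easily dismissed as faulty guidance, but they grow more frequent in adults and follow both dysfunction and ptl-1 rescue. Soma geometry is no fallback, as the deletion alone alters it. I'll image 80–100 worms per genotype, sterilised with FdUrd (FUdR) from mid-to-late L4, and compare the ranking with internal hatching in untreated siblings. Classical signs will keep their own column, with every apparent loss checked by differential interference contrast.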